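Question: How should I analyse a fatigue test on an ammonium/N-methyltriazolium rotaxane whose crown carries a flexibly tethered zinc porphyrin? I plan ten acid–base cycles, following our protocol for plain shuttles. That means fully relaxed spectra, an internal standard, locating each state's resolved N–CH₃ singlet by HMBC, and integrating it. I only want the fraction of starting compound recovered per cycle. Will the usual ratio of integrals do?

Best answer: You're carrying a protocol over to a different class of compound, and any typical values built into it will pull your answer toward the old class. Modellers see this when a charge-distribution adjustment tuned on small alcohols weakens glucose's hydrogen bonds.

The value that transfers badly here is the methyl's shift. It moves upfield on deprotonation in plain shuttles, but about 0.6 ppm downfield in ones like yours, probably because shuttling pulls a folded porphyrin away from the triazolium. That misleads anyone who uses the direction to find the peak or judge switching.

You find the peak by connectivity and use only its area. Shielding changes where a singlet appears, but it still counts three protons. So use the usual analysis: after each reprotonation, divide the starting compound's methyl integral by the standard's, normalise to the initial ratio, and plot against cycle number.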